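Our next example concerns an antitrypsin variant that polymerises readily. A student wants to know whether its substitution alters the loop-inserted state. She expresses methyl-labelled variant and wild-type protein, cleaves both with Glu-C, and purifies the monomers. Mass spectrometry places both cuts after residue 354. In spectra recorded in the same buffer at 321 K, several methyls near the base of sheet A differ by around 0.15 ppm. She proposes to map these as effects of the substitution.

She is right to do so. Shifts in this region deserve a moment's thought because they can arise when two samples have inserted strands of different lengths. That happens when an intact polymer is compared with a Glu-C product. Cleavage at P5–P4 deprives the monomer's strand of four residues, and the resulting shifts, up to about 0.3 ppm, can be wrongly credited to polymerisation. For that experiment, you would cut at P1–P1′ with chymotrypsin and tolerate the loss of material as complex.

Look, however, at what she has in her tubes. Both proteins are monomers cut at the same bond, so their strands are equally long. There is no mismatch in length to generate a difference, and she can keep the generous yield that Glu-C provides.

She should transfer assignments beginning with the nearest peaks, check that larger moves make structural sense, and colour the structure by Δδ = √[ΔδH² + (ΔδC/4)²]. The resulting map shows where the substitution changes methyl environments in this cleaved, inserted form.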